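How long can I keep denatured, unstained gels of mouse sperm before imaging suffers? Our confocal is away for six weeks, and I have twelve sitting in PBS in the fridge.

Six weeks should be fine. Denatured gels generally keep for weeks in cold PBS, and the main risks are microbial growth and drying out. There is no sharp expiry date, though staining can gradually weaken for some antibodies. Move them into fresh PBS with 0.02% sodium azide, keep them submerged in sealed containers at 4 °C, and change the buffer if it clouds.

Since you have twelve and repairs often overrun, I would freeze half, or a piece of each if they are all different samples. Wash them in water, soak them in 50% glycerol in water for two or three changes of 30 to 60 minutes, and store them flat in sealed dishes or bags at −20 °C, where they keep for months. To recover them, thaw, wash out the glycerol with several changes of water, and return them to PBS.

Leave the staining until the week the confocal is back, because labelled gels lose signal faster, especially when expanded in water. Wash out the azide first, and try one piece before committing the rest. Measure the expansion factor after storage, and keep any samples you plan to compare under the same conditions.

Before putting them away, cut an asymmetric notch in each gel and note which face carries the sperm, so you can easily mount them cell side down.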